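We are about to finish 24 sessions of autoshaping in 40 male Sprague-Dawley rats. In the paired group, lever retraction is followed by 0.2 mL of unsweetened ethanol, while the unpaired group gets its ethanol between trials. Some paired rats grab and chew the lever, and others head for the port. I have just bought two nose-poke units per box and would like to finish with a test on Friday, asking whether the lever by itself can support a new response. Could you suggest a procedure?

Rats may show no preference for a response that earns an ethanol cue the first time they are tested, yet show one later. It can be restricted to the middle sessions or the last, and to sign-trackers like your lever chewers. Friday alone could give a false negative despite your controls, so allow about four daily tests.

1. On the last training day, classify the sign-trackers and fix your planned comparisons, including one between them and the other paired rats.
2. The following day, take out the port and mount both units. If you want habituation, give every rat a short visit with pokes recorded but no cue or ethanol. There is no established duration, so pilot for responding that tapers without stopping. Balance side biases when choosing each rat's active unit.
3. Over the next four days, test with ethanol withheld. Insert the lever for 2.5 seconds following each of the first three active responses, and on a variable-ratio 2 schedule thereafter. Inactive responses earn nothing. Sessions last 30 minutes from the first active response, with a 60-minute cutoff for rats that never make one.
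4. Compute conditioned reinforcement as (paired active − paired inactive) − (unpaired active − unpaired inactive). Put group, unit and session in one analysis, correcting the planned comparisons for multiple testing.
5. Graph each unit by day before concluding anything. One significant day beside a nonsignificant one does not prove a change.
6. Log contacts with the earned lever. They may separate the groups immediately, but attraction alone does not demonstrate reinforcement.

Keep the full series even if you habituate, since a brief visit can still be followed by an empty first test. Should counts start high and later diverge, exploration of the new hardware is one unproven account, and gradual learning is another.

Your boxes may behave differently. Only one laboratory's ethanol work underlies this timing, and food-cue experiments elsewhere often succeed in a single session with no mention of habituation. Use your daily graphs to check whether the delay applies to you.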